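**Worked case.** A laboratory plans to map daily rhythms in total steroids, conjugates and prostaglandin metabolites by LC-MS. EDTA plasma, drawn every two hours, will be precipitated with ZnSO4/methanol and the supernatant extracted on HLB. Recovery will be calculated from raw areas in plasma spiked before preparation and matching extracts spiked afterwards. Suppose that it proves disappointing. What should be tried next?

Ion suppression is the usual suspect, but both spikes are measured in the same matrix, so it cancels from this calculation.

More telling is that a solid is removed without being assayed. Any target that travels with such waste is subtracted from the result. Complexes of the immune protein BAFF with its soluble receptor, for example, precipitate on ice for unknown reasons, and keeping only the supernatant loses nearly all of them.

In plasma, precipitating proteins probably drag bound analytes down. Night-time or daytime troughs could then fall below detection, obscuring the rhythms.

The next step is proteinase K digestion before precipitation, which improves recovery. Phosphoric acid pretreatment, although plausible, can lower it. To 500 µL of plasma, add 10 µL each of 20 mg/mL enzyme and 0.25 M CaCl2. Shake at 37 °C for 15 minutes, then add 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol. Mix, centrifuge, load onto HLB at 25% methanol, and measure recovery again beside undigested aliquots.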